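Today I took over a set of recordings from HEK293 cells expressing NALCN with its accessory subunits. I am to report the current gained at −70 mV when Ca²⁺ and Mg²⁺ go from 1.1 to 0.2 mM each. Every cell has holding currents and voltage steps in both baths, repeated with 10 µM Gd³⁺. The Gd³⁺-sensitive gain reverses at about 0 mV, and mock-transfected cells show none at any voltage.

The reversal at 0 mV, backed by the silent mock cells, tells me that this difference current behaves as NALCN alone should. I would worry in neocortical neurons, where reducing divalents can add an outward current that Gd³⁺ also blocks. That mixture reverses far more negatively and understates NALCN near rest, which is the reason for scaling from −100 mV. Nothing is pulling the reversal negative here.

I will therefore read the answer straight from −70 mV. For each cell, I will average a settled stretch of holding current in each bath and calculate [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]. After my routine checks on seal stability and access resistance, I will summarize the gains in pA and pA/pF, with their spread and the mock controls alongside.

Extrapolating from a more negative step would only add an assumption of constant conductance, which expressed NALCN may violate. I already have a clean measurement at the requested voltage, and that is the number I will send.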